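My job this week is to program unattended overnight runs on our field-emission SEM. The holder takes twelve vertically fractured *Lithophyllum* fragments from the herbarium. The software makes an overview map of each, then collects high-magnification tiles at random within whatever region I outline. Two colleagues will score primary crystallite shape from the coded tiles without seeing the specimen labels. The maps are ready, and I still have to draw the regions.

If I outline whole fractures, most tiles will land in perithallus, where crystallites often look like granules. Both scorers could then agree on the wrong type. The epithallus is seldom better. I will outline only hypothallus, either the basal cells or the prostrate ones overgrowing an old conceptacle, because its rhomboids are the most regular. My colleagues should judge face-on plates in the outermost wall between filaments, across several cells. Since this has not worked consistently in other labs, I will inspect both tissues manually in one fragment before starting the queue.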